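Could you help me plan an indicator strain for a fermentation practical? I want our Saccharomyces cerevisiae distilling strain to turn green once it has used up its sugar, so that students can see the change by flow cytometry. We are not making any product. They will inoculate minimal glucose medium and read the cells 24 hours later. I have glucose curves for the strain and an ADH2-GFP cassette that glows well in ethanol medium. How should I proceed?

The usual approach is to take whichever glucose-repressed promoter is brightest on ethanol, but that brightness need not carry over to cells that have just exhausted glucose. ADH2 can fall about thirtyfold short, leaving your students a faint signal. Try HXT7 first, as it peaks at about one day, and consider SSA1 if the class moves to day two. These timings are lightly supported and may differ in distilling yeast. Rehearse the exact practical with all three reporters and a GFP-free control, sampling fluorescence and glucose throughout. Keep one that starts dim and is bright at class time.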